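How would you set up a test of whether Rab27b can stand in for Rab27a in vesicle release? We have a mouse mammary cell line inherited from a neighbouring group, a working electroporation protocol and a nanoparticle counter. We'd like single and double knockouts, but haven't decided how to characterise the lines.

Start with the unedited cells, because your design counts on their having both proteins. When one of a pair is missing at baseline, genotype labels mislead: one single knockout is effectively the parent, and the other is effectively the double.

With Rab27b silent, your double would match the Rab27a single, and you'd decide that Rab27b can't substitute when it had no opportunity. I don't know that this applies to your cells. It can happen with FASTKD2 in wild-type HAP1, though not every laboratory sees it.

Before designing guides, run RT-PCR and paralog-specific immunoblots for both genes on your own culture, next to cells known to express each. If either is missing, the simplest course is a line that has both. After editing, blot both in every clone, as the surviving partner may go up or down, and confirm that re-expressing the deleted gene reverses any such shift.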